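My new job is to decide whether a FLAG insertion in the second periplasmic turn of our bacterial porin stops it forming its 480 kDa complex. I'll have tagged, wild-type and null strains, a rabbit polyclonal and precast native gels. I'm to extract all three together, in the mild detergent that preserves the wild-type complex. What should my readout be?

A generally harsh extraction is the obvious fear, but this detergent keeps the parent complex intact.

What bothers me is that any antibody would have to recognise the protein both loose and clustered. Molecules that huddle together can tuck away whatever we detect them by. I remember that aggregated proteins can behave as though they had no lipid anchor until they are unfolded, probably because the anchor sits inside the clump. If FLAG ruins an exposed epitope and neighbours cover the rest, I could report a defect that isn't there.

So the polyclonal alone won't do: it can show a smaller species clearly and miss the mutant's full complex. I'll split one extract between polyclonal and anti-FLAG native blots. Both could miss it, so I'll also compare transport in the three strains. Only smaller forms with both probes, plus altered transport, would convince me of a defect. If transport survives without the band, I'll try a second, SDS dimension, which should expose any hidden subunits.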